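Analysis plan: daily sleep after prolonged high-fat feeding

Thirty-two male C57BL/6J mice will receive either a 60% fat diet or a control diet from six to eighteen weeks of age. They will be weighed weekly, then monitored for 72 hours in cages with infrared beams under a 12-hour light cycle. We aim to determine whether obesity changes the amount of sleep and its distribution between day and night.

The primary outcome will be minutes of sleep scored from EEG/EMG, which we will add to the final recording. We will compare diets over 24 hours and within each light phase, with the mouse as the unit of analysis.

Beam inactivity will not define sleep. The customary 40-second rule works reasonably in lean mice but can conceal the extra one to two hours that obese mice sleep daily. Substituting 20, 30 or 50 seconds does not repair it. Because diet can also alter sleep separately from movement, beam counts will be reported only as locomotor activity, by phase and in two-hour bins.

We will provide bedding and nesting material and confirm that weight gain continues, since tethering in sparse cages can prevent it.

Any proxy proposed for later work must first be checked against simultaneous EEG in each group and phase. Each mouse's bias will be proxy sleep minus EEG sleep. Mean obese bias minus mean lean bias must be small relative to the expected effect, and any tuned cutoff must pass again in other animals.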